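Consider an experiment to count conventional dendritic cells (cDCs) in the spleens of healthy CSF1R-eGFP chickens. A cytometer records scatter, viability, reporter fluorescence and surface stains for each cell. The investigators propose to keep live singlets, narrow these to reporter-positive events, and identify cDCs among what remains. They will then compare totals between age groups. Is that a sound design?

A cell is counted only if it passes every gate. Let P be the number of cDCs inside the reporter gate and D the number outside it. The true total is N = P + D, but the proposed design returns P = N(1 − f), where f = D/N.

The design therefore needs f to be negligible. In this line it is not, because some splenic cDCs give little or no fluorescence. At three weeks, f is roughly a fifth. Such cells also exist at twenty weeks, when they carry as much surface CSF1R as fluorescent cDCs, but f cannot be assumed to be the same.

Comparing two ages gives P₁/P₂ = (N₁/N₂) × (1 − f₁)/(1 − f₂). This equals the true ratio only if the losses match, and nothing inside the reporter gate reveals either loss.

N must therefore be measured directly. Plot FLT3 against XCR1 for all live singlets and count the FLT3-high XCR1-positive cluster. Dividing it by eGFP afterwards yields P and D for each bird. Reorder the gates this way, and compare ages using N.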